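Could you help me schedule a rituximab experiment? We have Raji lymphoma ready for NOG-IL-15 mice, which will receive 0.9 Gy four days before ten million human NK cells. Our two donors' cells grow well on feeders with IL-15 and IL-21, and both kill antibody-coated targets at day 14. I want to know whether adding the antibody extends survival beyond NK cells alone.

Schedule a rest first. Fully activated cells can cause sharp weight loss within 48 hours, so early euthanasia could distort your survival curves. On day 12, wash and reseed at one million cells per mL in RPMI with 10% serum. Add no more cytokines, and inject on day 14. Host IL-15 takes over, and antibody-dependent killing appears preserved.

Evidence is limited, so pilot both donors in irradiated mice, checking daily weights, plasma human IFN-γ and three-week engraftment. If weight drops, try resting for four days. Then compare untreated, NK-only, rituximab-only and combination groups.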